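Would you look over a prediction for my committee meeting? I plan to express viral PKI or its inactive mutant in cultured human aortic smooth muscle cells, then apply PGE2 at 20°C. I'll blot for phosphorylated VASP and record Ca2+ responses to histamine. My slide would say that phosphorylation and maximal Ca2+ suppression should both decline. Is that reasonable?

Yes, it is. That reasoning fails in these cells with agents such as Rp-8-CPT-cAMPS, which cuts phosphorylation while leaving PGE2's maximal effect intact. You are using PKI, and PKI reduces both.

Confirm delivery at 100 nM PGE2, where VASP phosphorylation should be about half that in cells carrying the mutant. Then run your PGE2 concentration series in both groups, calculating suppression against each group's response to histamine alone. Expect a lower plateau with active PKI. Keep the slide as written and go ahead.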